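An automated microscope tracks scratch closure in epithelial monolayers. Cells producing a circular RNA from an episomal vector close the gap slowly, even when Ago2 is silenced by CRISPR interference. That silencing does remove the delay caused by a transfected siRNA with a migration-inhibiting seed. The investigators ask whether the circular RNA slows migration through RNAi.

Most people would exclude RNAi because the siRNA failed. But write seed repression roughly as A(d) + B(d), the contributions of Ago2 and the other Argonautes under delivery d. Removing Ago2 leaves B(d). Finding B(transfected) near zero does not establish B(expressed), which can remain substantial. So measure it with two seed-acting shRNAs, matching vector, selection and timing, confirming expression, and normalizing to a scrambled hairpin in each background. Persistent slowing argues against RNAi only if both shRNAs lose activity. Laboratories' findings conflict, so check whether the two B terms differ in your cells.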